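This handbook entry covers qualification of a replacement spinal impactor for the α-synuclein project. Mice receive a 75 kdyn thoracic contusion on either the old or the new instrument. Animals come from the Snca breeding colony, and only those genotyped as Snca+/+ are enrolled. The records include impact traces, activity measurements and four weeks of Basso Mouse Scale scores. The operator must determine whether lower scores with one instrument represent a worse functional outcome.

1. Note the genotype. In Snca knockouts, weak dopamine drive may depress stepping despite good axon sparing, which calls for scoring before and 15 minutes after a D1/D5 agonist. These animals are all wild type, so omit that challenge.
2. Compare blinded, drug-free scores using a repeated-measures model, because each mouse contributes several observations.
3. Review force and displacement traces, because equal settings can deliver unequal impacts.
4. Report a reliably lower curve as worse recovery, with its confidence interval, since no inherited difference in dopamine signalling separates the groups.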